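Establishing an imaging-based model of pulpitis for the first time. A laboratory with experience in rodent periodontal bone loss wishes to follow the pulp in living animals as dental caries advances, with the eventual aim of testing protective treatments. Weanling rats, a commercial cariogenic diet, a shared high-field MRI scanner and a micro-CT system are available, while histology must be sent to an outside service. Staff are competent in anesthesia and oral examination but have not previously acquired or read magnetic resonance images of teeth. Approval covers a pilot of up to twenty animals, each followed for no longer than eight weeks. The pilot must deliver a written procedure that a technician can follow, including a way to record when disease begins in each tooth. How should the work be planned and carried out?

Start with four rats to establish positioning and imaging with an MRI physicist. Try a surface coil and fat-suppressed T2-weighted fast spin echo, with TR 2500 ms, TE 35 ms, 100 micrometer pixels and 0.4 mm slices. Send their jaws out early to test EDTA decalcification and sectioning.

Then follow twelve rats given the diet and Streptococcus mutans inoculation, plus four controls, scanning weekly. Collect four caries rats each at weeks four, six and eight, and controls at eight, for micro-CT and histology.

Log visible caries, pulp-to-muscle ratio and signal pattern separately for each tooth. Sound horns are normally bright, and inflammation widens that area with little change in peak. Provisionally define MRI onset as the first of two consecutive scans with brightness spreading beyond the age-matched control pattern, or a dark zone at an exposure, which suggests severe inflammation. Check against histology, which can reveal earlier pulpitis that MRI misses. Finally, have the technician run the illustrated procedure unaided.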